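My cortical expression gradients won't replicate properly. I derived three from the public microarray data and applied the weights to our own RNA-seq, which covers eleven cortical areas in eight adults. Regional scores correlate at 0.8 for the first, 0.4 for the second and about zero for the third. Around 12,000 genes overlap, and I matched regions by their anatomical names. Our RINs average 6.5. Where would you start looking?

I'd start with region matching, since one anatomical name can cover quite different tissue. Locate your dissections in MNI space, average nearby microarray samples and recompute using the shared genes. Plot the eleven points too, because one distinctive area such as V1 can drive the 0.8.

Next, check whether those areas span gradients two and three. If their reference scores barely vary, you cannot test replication. Even with good coverage, 0.4 has a 95% interval of roughly -0.3 to 0.8.

Then check scaling and quality. Z-score each gene's log expression across regions within donors in both datasets. RIN 6.5 is workable, but adjust for it if it tracks scores within donors.

Finally, rederive the gradients in separate halves of the microarray donors. If the later two are unstable there, claim only the first. If you used partial least squares against coordinates on cortex alone, also try fitting on the whole brain, normalised together, and scoring cortex afterwards. Contrasts between structures can help define the axes, though better replication is not assured.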